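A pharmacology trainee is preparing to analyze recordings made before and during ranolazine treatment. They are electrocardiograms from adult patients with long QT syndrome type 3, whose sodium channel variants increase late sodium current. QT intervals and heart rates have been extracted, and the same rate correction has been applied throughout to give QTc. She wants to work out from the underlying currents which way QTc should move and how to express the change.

QT reflects how long the ventricles remain depolarized. Excess late sodium current sustains depolarization, so reducing it should shorten QT unless other drug actions outweigh that effect. Such a reversal occurs in mouse ventricular myocytes, where 30 µM ranolazine prolongs the action potential, presumably through other currents. These recordings come from humans, whose repolarizing currents differ, and ranolazine is known to shorten QTc in this syndrome. The ordinary prediction therefore stands. Calculate ΔQTc = treatment QTc − baseline QTc for each patient, report the mean with its confidence interval, and expect a negative value.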